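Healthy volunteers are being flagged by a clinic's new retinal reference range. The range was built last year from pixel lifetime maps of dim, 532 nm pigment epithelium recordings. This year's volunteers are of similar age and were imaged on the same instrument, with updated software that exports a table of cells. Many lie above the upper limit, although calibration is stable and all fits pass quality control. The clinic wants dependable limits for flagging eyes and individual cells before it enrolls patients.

**Likely cause.** Check whether the update sums each cell's photons before fitting. With dim retinal data, that tends to produce longer lifetimes than fitting pixel kernels, possibly because the summed decay reveals a slow tail that kernels barely sample. Both methods can pass photon and χ² checks while disagreeing.

**Confirmation.** The effect has not appeared uniformly across laboratories, so test it locally.

1. Process last year's raw recordings both ways and calculate the paired differences. See whether the offset accounts for the excess flags.
2. Reduce cell histograms to kernel-level counts by random sampling, then refit. Shorter lifetimes point to photon scarcity. A flat plot of lifetime against brightness within an image does not exclude an offset.
3. Repeat with another estimator, such as Bayesian fitting. Because counts and estimator can both affect the gap, do not borrow a correction factor.

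**Remedy.** Rebuild the range with the pipeline that patients will receive.

1. Draw masks on the clearest channel, restricting smoothing to that step, and align weaker channels by vessels and fluorescence patterns.
2. Total the raw histograms per cell, leaving out one-pixel borders and truncated cells.
3. Fit two exponentials by maximum likelihood, with a 300-photon minimum. Obtain τm = a₁τ₁ + a₂τ₂, using fractions that sum to one.
4. Set limits for eyes from their average τm, allowing for age and variation between people.
5. Set limits for cells from the phasor coordinates g = Σh(t)cos(ωt)/Σh(t) and s = Σh(t)sin(ωt)/Σh(t), where h(t) is the cell's decay and ω is 2π times the pulse frequency. Individual fit components are too poorly repeatable to flag a cell.

**Verification.** Flags should recur across scan directions and visits. Agreement between cell values should withstand a one-pixel mask shift and disappear with a 90° rotation.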